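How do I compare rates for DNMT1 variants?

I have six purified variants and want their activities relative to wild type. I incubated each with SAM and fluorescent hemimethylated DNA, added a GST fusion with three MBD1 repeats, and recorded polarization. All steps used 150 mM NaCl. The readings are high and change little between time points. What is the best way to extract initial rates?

The usual move is to subtract time zero and fit slopes, but those slopes may say nothing about methylation. Your fusion binds substrate and product about equally at that salt concentration, probably through nonspecific charge interactions.

Repeat the reactions without NaCl, since it inhibits DNMT1. Stop each aliquot with one volume of 800 mM NaCl containing 3 µM fusion. The resulting 400 mM salt and 1.5 µM protein should give selective detection. Salt also dislodges DNMT1, whose own binding raises polarization.

Not every lab sees the same behaviour, so first titrate pure substrate and product, at 10–20 nM, to several micromolar fusion across 150 to at least 400 mM NaCl. Keep a salt level with a large ratio of dissociation constants and near-saturable product binding. Use fusion near the constants' geometric mean, adjusting the stop solution accordingly.

Read after 10–15 minutes alongside 0–100% product standards. If those are linear, convert to product, fit the early slopes, and divide by the wild-type slope at equal enzyme concentration.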